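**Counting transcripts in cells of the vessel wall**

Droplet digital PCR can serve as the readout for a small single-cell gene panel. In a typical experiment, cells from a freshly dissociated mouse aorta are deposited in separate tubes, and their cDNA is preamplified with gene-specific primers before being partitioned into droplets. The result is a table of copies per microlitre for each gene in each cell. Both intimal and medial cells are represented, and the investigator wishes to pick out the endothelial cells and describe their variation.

Classify each cell by how much Myh11 it contains compared with smooth muscle cells from the same digest. The tempting alternative, rejecting any cell with Myh11 droplets above the blank, can eliminate the endothelium entirely. Preamplification makes traces visible, and all the endothelial cells in an aortic preparation may contain them.

Process both cell types identically, diluting saturated samples and correcting for the dilution. Plot their Myh11 concentrations on a logarithmic axis. Where nearly all Cdh5-positive cells are weakly positive, take the square root of the product of the two group medians as a provisional boundary. This corresponds to a midpoint in Ct and is usable only within a clear gap. Accept Cdh5-positive cells below it, and leave overlapping cells unassigned.

Next, test identity with other genes from both lineages. Accepted cells should generally express Gpr116 and Eltd1, whereas Lgr6 and Mrgprf should be scarce or absent. Abundant transcripts from both pairs suggest a doublet.

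The background is thinly documented and its origin is unsettled, so let your own plot justify the boundary. Check that halving or doubling it preserves your conclusions.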